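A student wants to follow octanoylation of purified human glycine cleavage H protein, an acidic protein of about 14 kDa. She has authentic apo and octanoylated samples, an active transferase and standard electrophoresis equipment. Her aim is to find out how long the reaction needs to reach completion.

Try 12% SDS-PAGE alongside a native gel, loading each standard and their mixture.

1. Why try SDS-PAGE for just 126 Da? Small acidic proteins bind SDS poorly, so mass predicts their migration badly.

2. Where might the product appear? It may lie below apo, as it does for His-tagged E. coli GcvH. Her standards must establish whether the human protein does likewise.

3. If it does, how should she follow the reaction? She should quench timed aliquots in SDS loading buffer and watch the lower band replace the upper one.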